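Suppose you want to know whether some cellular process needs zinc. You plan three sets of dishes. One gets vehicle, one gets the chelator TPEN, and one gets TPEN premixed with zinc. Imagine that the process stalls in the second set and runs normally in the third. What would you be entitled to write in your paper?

You could write that the process is probably metal-dependent. Naming the metal takes more work. In aerated, zinc-free buffer, TPEN pulls Cu(I) off even a strong synthetic ligand within minutes, because oxygen traps the metal as Cu(II)-TPEN. Preload the TPEN with zinc and that capture is blocked. Your rescue can therefore switch off copper removal too.

Why does zinc block it? My best guess is that zinc is slow to let go of TPEN. And does TPEN take copper from your cells? I would expect some loss, which you should measure. It lowers copper and manganese, as well as zinc, in copper-loaded fibroblasts.

So start with four groups: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Try 10 µM for five hours, and read viability in each. If PSP-2 mimics TPEN while its loaded form is inactive and harmless, pursue copper, without excluding a contribution from zinc. If PSP-2 does nothing, confirm that copper fell. Name zinc only after you have also checked manganese and obtained independent evidence, such as by manipulating a zinc transporter.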